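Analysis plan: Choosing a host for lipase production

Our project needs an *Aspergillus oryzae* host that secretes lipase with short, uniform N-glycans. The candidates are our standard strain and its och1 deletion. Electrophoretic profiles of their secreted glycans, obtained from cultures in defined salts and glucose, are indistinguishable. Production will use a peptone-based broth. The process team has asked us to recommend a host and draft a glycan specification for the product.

The recommendation will wait for profiles from production broth. Matching traces could mean that the standard strain leaves Och1 unused in defined medium. Its relative *A. fumigatus* makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium. Whether *A. oryzae* behaves similarly needs checking, since larger glycans appearing during production would invalidate our specification.

We will grow both candidates in production broth, Sabouraud broth and defined medium, alongside the deletion complemented with och1 under the constitutive *gpdA* promoter. Each medium will come from a single batch and have an uninoculated blank.

We will profile total secreted protein, reading well past the Man9 standard. Peaks will count as Och1-dependent if the parent has them, the deletion and blank lack them, and complementation restores them.

Such peaks in production broth will favour the deletion host. Extra peaks confined to the constitutive strain will indicate a functional but probably uninduced enzyme, leaving either host acceptable for that broth. If all strains match, we will check expression and consider redundancy. The specification will rest on mass spectrometry of lipase purified from production cultures.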